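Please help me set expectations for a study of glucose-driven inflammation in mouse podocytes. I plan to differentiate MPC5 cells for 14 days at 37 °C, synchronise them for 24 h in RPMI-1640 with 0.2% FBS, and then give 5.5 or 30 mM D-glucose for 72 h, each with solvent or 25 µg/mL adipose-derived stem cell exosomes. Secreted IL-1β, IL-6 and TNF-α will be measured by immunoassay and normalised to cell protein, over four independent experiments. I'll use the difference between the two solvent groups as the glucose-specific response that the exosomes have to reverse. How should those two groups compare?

Let's start with what separates our two solvent groups. Both have had the same differentiation and serum restriction, and one then receives an extra 24.5 mM glucose for three days. In podocytes, that load tends to increase reactive oxygen species, NF-κB signalling and inflammasome activity, all of which favour cytokine release. Normalising to protein helps us allow for any cell loss.

We have also added about 24.5 mOsm/kg to a medium of roughly 280, an increase of around 9%. Could that explain the response? Hypertonicity can induce cytokines, but strong responses generally involve considerably larger steps. Our cells can regulate their volume early in the 72 h, and glucose enters them and is metabolised. For osmolarity to change our interpretation, this mild step would have to rival the sustained metabolic effect. It is more likely to contribute a small part.

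We should also check the baseline. Standard RPMI-1640 contains about 11 mM glucose, so we need a glucose-free base to make the 5.5 mM medium. With that done, our stated contrast holds.

We should therefore expect more IL-1β, IL-6 and TNF-α per unit protein at 30 mM than at 5.5 mM. As a rough estimate, the rise might be 1.5-fold to threefold, with IL-6 probably the easiest to measure. That difference is a reasonable response for the exosomes to reverse and should be mostly due to glucose itself. A group given 5.5 mM glucose plus 24.5 mM mannitol would document the term “glucose-specific”, and we would expect it to sit near the low-glucose group.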